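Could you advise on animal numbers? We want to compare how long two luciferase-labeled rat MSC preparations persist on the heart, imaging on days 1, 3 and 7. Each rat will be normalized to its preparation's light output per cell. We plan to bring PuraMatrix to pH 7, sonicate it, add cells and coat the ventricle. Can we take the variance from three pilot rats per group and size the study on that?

Unequal reporter brightness is the obvious objection, and your normalization covers it.

Before estimating variance, though, look at the step that sets your carrier before it reaches its destination. A material assembled early and then dispersed probably cannot knit into a continuous layer, and whatever it carries leaves with it.

In your plan, NaOH drives the peptide into compact aggregates, which are suspected of killing MSCs. Sonication restores viability, so the cells will look fine, and the milky product will even stay on a tilted slide. Yet it almost entirely disappears from a beating heart within an hour. By day 1 you would be imaging remnants and displaced cells. The pilot would give you the variance of failed delivery, and both preparations could seem short-lived however many rats you used.

Drop the neutralization before running the pilot. MSCs mixed with the acidic peptide in HBSS sit at pH 4–5 and stay as viable as in saline for an hour. Obtain 2.5% stock and sonicate it, then for each rat take 26–32 µL and bring it to 40 µL at about 10% sucrose. Once the heart is exposed, mix with a million cells in 40 µL HBSS, giving 0.8–1.0%, and spread dropwise. Check both preparations against saline by dead-cell staining at 10 and 60 minutes, and confirm retention an hour after chest closure. Then collect your variance estimate with that formulation.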